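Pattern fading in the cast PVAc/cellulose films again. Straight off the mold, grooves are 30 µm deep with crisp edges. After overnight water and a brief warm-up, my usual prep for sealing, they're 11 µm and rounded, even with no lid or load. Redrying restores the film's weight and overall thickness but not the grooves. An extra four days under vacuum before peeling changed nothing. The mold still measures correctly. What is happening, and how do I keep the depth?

The cast film is relaxing as it softens, and the first fix to try is hot-pressing it on the mold before peeling. Water drops PVAc's glass transition to around room temperature and weakens the cellulose network, so surface tension and casting stress can probably round the edges without any load. Simple swelling would reverse on drying, and the extra vacuum time argues against residual solvent.

Try these in order:

1. Press the dry film and mold between PTFE sheets at 90 °C for one hour, then cool and peel. Press the lid on its slab too. This helps the grooves survive sealing, possibly by densifying the film, though they start slightly shallower. There's no established pressure, so find the lowest that works for your formulation, judging by sections after sealing.
2. Keep the patterned film dry and soften only the lid, or give the lid a thin, barely tacky PVAc coat and seal near room temperature.
3. Keep any soak short and cold, and support the grooves with removable wires during sealing.

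If fading persists, profile pieces after a cold soak, your usual prep and dry heat alone to see which step to avoid.

Should the finished part have to work warm and wet, test a sealed piece that way for several days. For implants, aim for about 50 µm wide, since wider roofs can stick to the floor even after pressing. If fading continues, raise the cellulose content or line the channel with thin tubing. A deeper mold would only buy time.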